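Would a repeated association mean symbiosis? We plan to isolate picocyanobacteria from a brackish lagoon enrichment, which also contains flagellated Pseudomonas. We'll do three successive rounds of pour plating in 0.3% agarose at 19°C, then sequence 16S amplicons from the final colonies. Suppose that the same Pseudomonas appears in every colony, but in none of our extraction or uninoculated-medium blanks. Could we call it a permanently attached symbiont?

Best answer. People will suggest reagent contamination, but your blanks would answer that. Look instead at the assumption that organisms found together after separation must have travelled together. If one can move through the separating material, the pair can form afresh each time. If it also helps the other grow, successful colonies will favour that pairing.

Swimming is probably why marine picocyanobacteria so often stay contaminated in pour plates. I'd suspect the same of your lagoon culture: free Pseudomonas could arrive in each round, and you would report an attachment that doesn't exist.

Test it by offering the bacterium's chemistry while denying it access. Grow up the Pseudomonas and embed 100,000 live cells per mL in your soft agarose. Put a 0.2 µm polyethersulfone filter on top, immediately add 10 µL drops with about one cyanobacterium each, and dry them completely in a sterile hood. Start from a culture with under 10% heterotrophs, so that most drops should begin clean if the cells are unattached. Allow four to six weeks, and compare colony counts with the input to judge single-cell origin. Failure would be inconclusive with an untried organism, but colonies that are clean by broth testing and DNA staining would rule out an inseparable partnership.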